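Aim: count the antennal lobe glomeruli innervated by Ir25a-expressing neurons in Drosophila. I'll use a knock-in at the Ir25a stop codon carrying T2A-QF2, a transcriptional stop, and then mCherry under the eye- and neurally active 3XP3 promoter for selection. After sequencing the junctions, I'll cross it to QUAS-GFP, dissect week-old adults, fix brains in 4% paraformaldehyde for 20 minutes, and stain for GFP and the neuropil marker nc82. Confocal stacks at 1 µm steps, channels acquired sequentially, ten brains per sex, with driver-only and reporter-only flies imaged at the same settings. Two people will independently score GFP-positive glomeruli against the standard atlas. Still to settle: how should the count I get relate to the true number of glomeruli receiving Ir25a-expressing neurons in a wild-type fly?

The 3XP3-mCherry cassette stays in the locus, which puts a neurally active promoter close to QF2. Could it add glomeruli to the GFP pattern?

It lies downstream of QF2, beyond a transcriptional stop, and QF2 is made by translating through the Ir25a coding sequence. Ordinary 3XP3 transcripts therefore yield only mCherry. To add glomeruli, its Pax6 sites would have to act as an enhancer on the Ir25a promoter specifically in neurons that innervate the antennal lobe. 3XP3 is chiefly active in the visual system, with some expression elsewhere in the brain, and stray eye or optic lobe signal would not be scored. Sensory axons entering by a nerve and filling discrete glomeruli are an unlikely product of it. Strong silencing is also unlikely, since the native promoter and introns remain in place. Marker fluorescence itself is covered by sequential acquisition and the driver-only brains, while reporter-only brains cover QUAS leak.

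The count should therefore be a good estimate of the wild-type number, with no correction needed for the cassette. Expect clearly labelled glomeruli to recur across brains, and small differences between flies or scorers over the faintest ones. A glomerulus counts even if only some of its incoming neurons express Ir25a. Proceed as planned, and report the consistently positive glomeruli for each sex, listing variable ones separately with the fraction of brains in which they were labelled.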